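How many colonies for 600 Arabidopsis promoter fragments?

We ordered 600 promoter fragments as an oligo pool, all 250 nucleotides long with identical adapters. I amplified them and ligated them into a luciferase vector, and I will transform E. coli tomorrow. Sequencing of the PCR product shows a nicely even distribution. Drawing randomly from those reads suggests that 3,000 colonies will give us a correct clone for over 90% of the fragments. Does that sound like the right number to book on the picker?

Hold off on booking, because your number is a best case. Ligation, transformation and plating can badly skew an even pool, even with matching lengths and adapters. Your forecast could be roughly 10 to 45 percentage points high, and extra picks barely recover depleted fragments. That range rests on little evidence, and some pools clone evenly, so measure yours.

Aim for far more independent transformants than picks, and keep outgrowth short. Scrape representative plates holding many times 3,000 colonies, reserving sister plates for picking. Sequence the scraped plasmids with minimal PCR to get each fragment's frequency, p. Sequence a few dozen individual clones to estimate u, the fraction that are pure and readable, and q, the fraction of those that are perfect.

Expected recovery after N picks is the mean of 1 − (1 − u·p·q)^N across all 600 fragments, counting undetected ones as zero. Book the picker from that curve. If it levels off too low, reclone independently or reorder the missing fragments as a smaller pool. Until then, allow for getting only half.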